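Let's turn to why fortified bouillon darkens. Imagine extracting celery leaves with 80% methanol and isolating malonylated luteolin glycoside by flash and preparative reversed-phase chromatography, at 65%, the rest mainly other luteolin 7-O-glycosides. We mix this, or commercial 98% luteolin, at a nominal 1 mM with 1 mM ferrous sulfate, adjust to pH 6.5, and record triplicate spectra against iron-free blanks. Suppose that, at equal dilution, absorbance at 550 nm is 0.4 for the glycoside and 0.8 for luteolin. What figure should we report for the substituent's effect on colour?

At 550 nm I am mainly seeing charge transfer between luteolin's catechol and iron that has oxidised in air. My first worry is purity. If the substituent did nothing and the other 35% were inert, I would expect roughly 0.52, which would explain much of the gap. But the remainder is mainly other luteolin 7-O-glycosides, with the same catechol and similar molecular weights. If substitution did nothing, I would therefore still expect nearly 0.8. Reaching 0.4 would require about half the material to be inactive, so I wouldn't correct for the 65%.

I also consider scattering, because luteolin is poorly soluble and iron-free blanks cannot remove iron-induced turbidity. To erase the difference, particles would have to supply half the luteolin signal. An absorbance of 0.8 is readily explained by an iron–catechol complex at this concentration, so I favour real colour, though visibly cloudy samples would make the exact ratio less reliable.

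I would report about 50% lower absorbance at 550 nm, 0.4 versus 0.8, for the 7-O-glycoside preparation relative to luteolin under these conditions, stating its composition. That figure describes 7-O-glycosylation as a whole. Isolating the malonyl contribution would require the matching unmalonylated glycoside.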